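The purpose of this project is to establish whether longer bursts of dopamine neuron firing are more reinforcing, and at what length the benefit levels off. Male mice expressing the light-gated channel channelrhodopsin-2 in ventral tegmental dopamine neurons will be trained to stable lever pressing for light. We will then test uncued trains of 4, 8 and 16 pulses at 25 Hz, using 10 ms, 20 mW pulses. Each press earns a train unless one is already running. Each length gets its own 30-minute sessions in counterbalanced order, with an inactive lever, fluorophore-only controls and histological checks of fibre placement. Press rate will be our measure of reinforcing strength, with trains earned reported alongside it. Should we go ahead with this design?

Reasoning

At 25 Hz, your trains last roughly 0.16, 0.32 and 0.64 seconds. With 10 ms pulses the light is on a quarter of the time, so 20 mW averages 5 mW within a train and less across a session. Warming should be modest, and your fluorophore-only mice will show whether light alone supports pressing. Dopamine neurons may miss some later pulses at this frequency, but sixteen pulses should still evoke more spikes than eight, preserving the order of your conditions.

The lack of cues doesn't trouble me either. A mouse can sample the current train many times in thirty minutes, and counterbalancing spreads any carryover across lengths.

The harder question is what a flat press rate would mean. Suppose a mouse presses every half second during a bout. Every press earns a four- or eight-pulse train, but only alternate presses earn a sixteen-pulse train. If it learns to wait, its rate falls even though the reward is larger. If it carries on, its rate stays flat and trains earned halve, so reporting both cannot recover the value of a train. Even slower pressing leaves a difficulty, because when each reward costs only one press, a moderately good train may already sustain the animal's top working pace, though results on such a ceiling differ between labs. Equal rates at eight and sixteen pulses could therefore reflect equal value, time spent waiting or a performance ceiling, and your question depends on telling those apart.

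I would change the measure before going ahead, as I am fairly confident that press rate risks showing a plateau where reinforcement is still growing. Keep your stimulation settings and controls, but offer discrete choices between two levers delivering different lengths, and read the plateau as the point where preference for the longer train disappears. Start trials at a fixed interval well beyond the longest train, so short trains cannot be earned more often, and reverse the lever assignments so that side bias cannot pass for preference.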